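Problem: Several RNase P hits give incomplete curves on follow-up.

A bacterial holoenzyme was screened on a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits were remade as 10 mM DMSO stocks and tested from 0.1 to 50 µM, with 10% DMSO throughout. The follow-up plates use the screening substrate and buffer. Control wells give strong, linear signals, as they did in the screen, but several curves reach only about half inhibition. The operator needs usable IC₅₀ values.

The likely cause is a dose range that stops too soon. Extend it and keep DMSO as the solvent.

Solvent becomes a suspect when hits move to a pre-tRNA-like substrate in lower magnesium and salt. There, tolerance can be about 2% DMSO, compared with as much as 30% for a minihelix in a high-ion buffer, and stocks in PEG 200 may be needed. These plates use the same enzyme, substrate, buffer and DMSO level as the working screen. Nothing that sets solvent tolerance has changed, so there is no reason to reformulate.

1. Calculate the highest available dose as stock concentration × solvent percentage / 100. A 10 mM stock at 10% allows 1 mM.
2. Prepare a ten-point, threefold dilution series in DMSO. Add each dilution as one tenth of the reaction volume so that all wells receive equal solvent.
3. Inspect the upper doses for precipitation in assay buffer, and exclude any at which the compound comes out of solution.
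4. Run replicates with the usual vehicle and no-enzyme controls, and take slopes from the linear phase.
5. Subtract the no-enzyme slope, divide by the similarly corrected vehicle slope, and fit a four-parameter logistic curve. The original range could not define the lower plateau, which is why its fits were unreliable. If inhibition never reaches half, report the IC₅₀ as greater than the highest soluble dose tested.
6. Check selected doses on a denaturing gel, since concentrated compounds can quench or add fluorescence.
7. Support the confirmed hits with direct binding and substrate displacement measurements, and test for binding to the minihelix itself.

Report the results as potencies for minihelix cleavage in this buffer. They may differ from values later obtained with another substrate.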